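Dear colleague,

Endocytosis inhibitors are meant to reveal how a particle gets into a cell: close one entrance and see how much less arrives. With DNA nanostructures, though, they can also reduce sticking to the surface. Nobody knows why, but the entrance ends up looking more important than it is.

Aminooxyacetate is likewise meant to reveal how much hydrogen sulfide one bacterial enzyme makes. Sometimes the gas increases instead, probably because the drug also hits the enzyme's relatives, which use sulfide up. Neither result can be predicted from the reagent's nominal job alone.

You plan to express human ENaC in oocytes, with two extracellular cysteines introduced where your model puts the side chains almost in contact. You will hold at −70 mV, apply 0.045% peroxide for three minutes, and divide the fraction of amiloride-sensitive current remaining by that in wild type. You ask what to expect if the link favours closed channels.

Your ratio also gathers up every action of a reagent under one name. Linking is your closed entrance, and oxidation of cysteines that stay unlinked could be your lost sticking. The sulfide case warns that such extras can go either way. In mouse ENaC, however, peroxide can strongly inhibit through one unpaired cysteine, and DTT fails to rescue it. I therefore suspect that you will see a fall larger than the link alone deserves.

Add both single mutants. With R as the fraction remaining, multiply their R values and divide by wild type's to approximate the response without linking, and judge the double mutant against that. In the mouse channel, 1 µM copper sulfate for about 40 seconds can give a cleaner estimate, but that dose reportedly inhibits human ENaC. Try it on wild type first, and prefer it only if it disturbs all your controls less than peroxide does.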